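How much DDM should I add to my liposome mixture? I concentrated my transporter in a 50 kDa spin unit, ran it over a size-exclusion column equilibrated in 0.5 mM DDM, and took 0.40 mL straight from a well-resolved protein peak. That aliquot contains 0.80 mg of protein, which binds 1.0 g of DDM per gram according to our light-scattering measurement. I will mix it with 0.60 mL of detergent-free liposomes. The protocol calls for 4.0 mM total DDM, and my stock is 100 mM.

Most people would start by taking the free DDM as that of the column buffer and adding the protein-bound share. For your sample, that is correct.

The calculation gets harder when a spin concentrator is the last step before use. Micelle mass and nominal cutoff do not tell you how much detergent stays behind. Dilute DDM can go through a 50 kDa polyethersulfone unit almost freely, yet accumulate in a 50 kDa cellulose or 30 kDa polyethersulfone unit. You would then need a retention factor matched to the device and starting concentration.

Your spin came before the column, however. A well-resolved peak emerges in running buffer, separated from any excess empty micelles, and you did not concentrate it again. What the spin unit retained therefore does not enter the calculation.

1. Calculate the free DDM from the running buffer. It is 0.5 mM × 0.40 mL = 0.20 µmol.

2. Calculate the bound DDM. Your 0.80 mg of protein carries 0.80 mg of detergent. At about 511 g/mol, that is 1.57 µmol. This is by far the larger share, so your binding measurement matters most to the answer.

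3. Add the two amounts. You have 1.77 µmol in 1.00 mL once the liposomes are included.

4. Work out the addition, allowing for the volume of the stock itself. Stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). With your numbers, this is (4.0 × 1.00 − 1.77) / (100 − 4.0) = 0.023 mL.

5. Check the arithmetic. Adding 23 µL supplies 2.3 µmol, which gives about 4.07 µmol in 1.023 mL, or 4.0 mM.

Add 23 µL of stock and continue with your protocol as written.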